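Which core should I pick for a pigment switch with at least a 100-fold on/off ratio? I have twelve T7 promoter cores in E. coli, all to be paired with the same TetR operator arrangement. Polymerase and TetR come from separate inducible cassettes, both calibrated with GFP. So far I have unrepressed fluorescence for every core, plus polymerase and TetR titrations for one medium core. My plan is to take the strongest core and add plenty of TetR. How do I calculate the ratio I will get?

Work out each core's off state first, because the strongest may have a poor ratio. Repressed T7 promoters keep a leak that extra TetR does not remove, and it grows in proportion to activation drive. An ordinary repression curve sends every core to background, while borrowing your medium core's floor understates the leak of stronger ones. Use:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx, where x = T/K_A.

G is output, and T and R are your calibrated polymerase and TetR levels. Only K_A changes between cores.

1. Measure each assembled promoter without polymerase. Operator junctions can create host promoters, so redesign any active construct or add its activity to its background β.
2. Fit β, the maximum α, K_A and m to the polymerase titration without TetR. Let m vary, expecting something near 1.3.
3. At fixed, fairly strong drive, extend the TetR titration to a clear plateau. Check with your calibration that TetR is still rising there, since inducer saturation can imitate a floor. The transition gives K_R and n, and the plateau gives δ = (floor − β)/x.
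4. Solve for every other core's K_A from its unrepressed output at subsaturating polymerase.
5. Test a very different core and a second polymerase level at saturating TetR. Floor minus β against x should form one line through the origin. Compare predicted and observed outputs on log axes so that errors in the floor show.

The best ratio available from each core is then:

[β + αx^m/(1 + x^m) + δx] / (β + δx).

Once activation saturates, more drive barely raises the on state but keeps raising the off state. Choose a core and polymerase level near the peak ratio, and use the full equation to confirm that you can supply enough TetR. If the peak is below 100, change the operator arrangement and refit K_R, n and δ.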